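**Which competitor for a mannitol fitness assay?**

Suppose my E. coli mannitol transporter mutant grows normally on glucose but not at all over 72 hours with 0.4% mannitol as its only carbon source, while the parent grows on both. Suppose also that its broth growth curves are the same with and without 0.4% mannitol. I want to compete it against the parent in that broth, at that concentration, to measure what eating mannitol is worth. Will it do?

**Best answer:** Yes. Trouble comes when a transporter mutant keeps feeding, as PBIO729 lacking sorAM does on 1% sorbose. There you would delete the reductase gene sorE and allow for the sorbose sensitivity that follows.

Your conditions exclude both problems. No growth on mannitol and no gain in broth rule out continued use, and no loss in broth rules out inhibition, all at your working concentration. Mix the strains equally, follow their proportions with and without 0.4% mannitol, and use the transporter mutant as your competitor.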